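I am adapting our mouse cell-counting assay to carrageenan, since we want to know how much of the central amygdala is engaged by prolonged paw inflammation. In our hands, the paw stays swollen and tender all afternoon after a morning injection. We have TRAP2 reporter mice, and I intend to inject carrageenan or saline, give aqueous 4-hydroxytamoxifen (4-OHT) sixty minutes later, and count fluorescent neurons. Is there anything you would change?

I would lengthen the sixty minutes. Picking up a mouse and piercing its paw activates the central amygdala whatever the syringe holds, and early 4-OHT can record that activity permanently. A lasting stimulus gives you room to wait it out.

With formalin, about five hours lets saline labeling settle near baseline while pain-driven labeling remains, and two hours is too soon. That guidance is provisional and may not transfer to carrageenan, because a swollen paw does not prove continued amygdala activity.

To find out, give 50 mg/kg 4-OHT intraperitoneally either two or five hours after carrageenan or saline, and include animals with no paw injection. Use habituated mice without general anesthesia. Express each animal's amygdala cell density relative to its primary visual cortex density, having checked that inflammation leaves that reference stable.

Proceed with the interval at which saline resembles the 4-OHT-only animals and carrageenan still stands out. Do not choose by the highest count. If carrageenan labeling has also vanished by five hours, you will need a shorter interval.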